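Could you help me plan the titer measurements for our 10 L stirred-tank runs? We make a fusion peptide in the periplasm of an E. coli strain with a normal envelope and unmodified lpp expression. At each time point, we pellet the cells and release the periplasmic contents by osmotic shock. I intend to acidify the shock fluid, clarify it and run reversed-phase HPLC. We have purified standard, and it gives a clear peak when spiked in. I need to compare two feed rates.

Calibrate your HPLC with the purified peptide and go ahead with the acid preparation. That approach can fail badly when strong Lpp depletion makes reactor cultures shed vesicles, which probably enclose the extracellular product. Those samples need quantifying on an SDS Tricine gel. Your strain has normal Lpp, and you are measuring soluble peptide released from pelleted cells, so that concern does not apply.

1. Shock a consistent amount of biomass under identical conditions, recording the broth volume used and the total extract volume.
2. Acidify and clarify the extracts, then inject them alongside a blank and standards that bracket their concentrations.
3. Use your spike to check for losses during acidification, and shock a few pellets again to check that release is consistent.
4. Convert the intact peptide's peak area to concentration and correct for dilution. Multiply by extract volume and divide by the original broth volume to obtain recovered periplasmic titer.

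Compare the feeds at matched times using replicate runs. You do not need a separate gel assay for this decision.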